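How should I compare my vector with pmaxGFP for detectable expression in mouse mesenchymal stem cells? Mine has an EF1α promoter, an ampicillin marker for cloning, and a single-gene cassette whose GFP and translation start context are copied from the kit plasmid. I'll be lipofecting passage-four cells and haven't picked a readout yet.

With any contest against a commercial standard, I first look for a difference in labels, since a more visible label raises the count and its carrier takes the credit. That happens with pmaxGFP, whose reporter yields brighter cells and more positives than even the closely related TurboGFP. A vector carrying TurboGFP can lose unfairly.

For that to happen, though, the reporters have to differ. You copied yours from the kit, start context and all, and it is the only gene on its message. Both plasmids make the same protein, so a difference in expression belongs to the vectors, which is what you want to measure.

Use standard flow cytometry on the two plasmids as they are. Transfect equimolar amounts, gate with a nonfluorescent plasmid, and repeat on separate days. Then compare percent positive and intensity directly within each day.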